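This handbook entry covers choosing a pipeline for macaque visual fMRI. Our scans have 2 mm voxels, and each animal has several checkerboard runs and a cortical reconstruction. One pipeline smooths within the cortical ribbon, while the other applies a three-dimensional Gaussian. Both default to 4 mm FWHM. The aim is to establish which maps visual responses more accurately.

1. Pass repeated unit-variance white noise through both pipelines on each animal's grid. Calculate N = 1/output variance, the effective number of voxels averaged. Equal FWHM leaves N smaller in the thin ribbon.
2. Add a Gaussian narrowed to the ribbon's median gray matter N, because lighter smoothing alone can improve scores.
3. Include unsmoothed data, because both pipelines might reduce accuracy.
4. Score everything against independent runs. Credit anatomy only for an advantage over the narrowed Gaussian.
5. Compare real residual variances, because spatially correlated noise makes the match approximate.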